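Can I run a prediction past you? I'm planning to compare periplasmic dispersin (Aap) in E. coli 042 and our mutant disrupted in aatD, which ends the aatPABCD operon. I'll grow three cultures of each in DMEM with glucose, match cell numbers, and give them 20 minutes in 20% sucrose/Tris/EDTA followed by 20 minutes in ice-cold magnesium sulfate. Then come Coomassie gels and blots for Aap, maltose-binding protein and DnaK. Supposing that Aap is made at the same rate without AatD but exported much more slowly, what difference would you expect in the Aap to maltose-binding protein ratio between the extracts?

I start from the balance in the periplasm. Aap arrives at the same rate in both strains and leaves through export, degradation and dilution by growth. If export slows greatly, the pool should rise until the other routes compensate. Maltose-binding protein doesn't use the Aat system, and although glucose will keep its level low, it should do so in both strains. As long as its band is measurable and similar, it is a reasonable reference.

Could the mutation be doing something else? Since aatD ends the operon, a disruption there is unlikely to block transcription of aatPABC. A secondary mutation would have to alter Aap handling substantially to change the prediction, and you have already stipulated equal synthesis. Complementation would confirm the attribution, but I don't see a reason to expect a different result.

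I also wonder whether the shock recovers Aap equally, because maltose-binding protein only corrects for the release of soluble protein. Wild-type surface Aap could come off in EDTA and narrow the difference, though much of that should leave with the sucrose supernatant if you keep it separate. Conversely, AatD resembles lipoprotein acyltransferases, so Aap made with it may be more membrane-associated and less readily released. That would widen the difference in the expected direction. I would blot the sucrose fraction and the pellet before treating the fold change as a measure of export, and use DnaK to check that cytoplasmic leakage is low and comparable.

So I expect a clearly higher Aap to maltose-binding protein ratio in the aatD mutant, with a stronger Aap band and little change in the reference. Severalfold is plausible as a rough guess, but the rise needn't match the fold slowing of export, because growth and degradation limit accumulation.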